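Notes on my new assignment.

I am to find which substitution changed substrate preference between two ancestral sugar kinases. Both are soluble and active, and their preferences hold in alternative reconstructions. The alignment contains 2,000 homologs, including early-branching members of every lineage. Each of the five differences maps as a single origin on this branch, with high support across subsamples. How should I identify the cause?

Uncertain residues might give false ancestral phenotypes, but the alternative reconstructions answer that.

Those alternatives do share an alignment, and could share its mistakes. Where descendants are sparsely sampled, separate late gains can collapse into one early change, which passes mutagenesis despite being misdated. That depends on missing the relatives that would reveal separate origins. Here they are densely sampled, and each placement is single and stable.

Ordinary mutagenesis will therefore do. I'll introduce each of the five changes into the older ancestor, measure catalytic efficiency on both sugars, and test combinations for interactions. With timing already supported, I can name whichever change or combination reproduces the shift as its likely historical cause.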